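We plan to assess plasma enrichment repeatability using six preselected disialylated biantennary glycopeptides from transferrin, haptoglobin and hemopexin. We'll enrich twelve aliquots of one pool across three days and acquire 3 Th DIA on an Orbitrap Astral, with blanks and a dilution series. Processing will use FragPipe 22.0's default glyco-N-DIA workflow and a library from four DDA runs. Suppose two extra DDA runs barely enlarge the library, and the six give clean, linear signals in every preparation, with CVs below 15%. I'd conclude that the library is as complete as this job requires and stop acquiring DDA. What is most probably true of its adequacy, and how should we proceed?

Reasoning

What does this library have to do? It must let you identify and quantify six chosen glycopeptides across twelve preparations. The ordinary reading is that it already does.

Could the plateau be misleading? As a measure of total coverage, it could. Repeated DDA tends to select the same abundant precursors. A default search also finds only the glycans and peptides that its settings allow. Extra runs could add almost nothing while many plasma glycopeptides remain absent. Does that touch your question? I don't think so. Disialylated biantennary forms on these three proteins are abundant, and all six targets are already being measured. Missing rare forms would not change their CVs.

Could something outside the library distort the six? Related glycoforms share oxonium ions and peptide-containing fragments, so interference is conceivable. But 3 Th windows separate most different compositions on the same peptide. Clean signals and linear dilution give me no sign of trouble, and the blanks will cover carryover. Could saturation make the repeatability look falsely good? The linear response argues against that. What about variable loss of sialic acid during handling? That would add scatter, which is part of what you are measuring. CVs below 15% across three days suggest that it is small.

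Is there a selection problem? There would be if you had picked the six best performers afterwards. You chose them beforehand, so the test is fair for these analytes.

I am confident that the library is adequate for this job. The strongest evidence is the behaviour of the targets themselves. Stop acquiring DDA and complete the repeatability assessment with the current library and workflow, as planned.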